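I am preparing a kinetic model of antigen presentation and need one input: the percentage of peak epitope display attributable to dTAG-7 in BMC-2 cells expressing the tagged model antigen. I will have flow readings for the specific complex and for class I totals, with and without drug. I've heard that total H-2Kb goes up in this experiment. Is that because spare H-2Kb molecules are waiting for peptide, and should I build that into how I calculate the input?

Total H-2Kb does rise, while H-2Db does not, and the rise needs the antigen. Limited peptide supply is the likely reason, but the epitope might instead displace weaker peptides and form longer-lived complexes. Your input can be derived without choosing between them.

Let U and T be the untreated and treated complex signals after removing the fluorescence of stained antigen-free cells. Each is proportional to complexes per cell. The drug contributes T − U out of T, so the percentage is 100 × (1 − U/T).

Now let total H-2Kb increase r-fold. Dividing each signal by its total turns the expression into 100 × (1 − rU/T). Since r exceeds 1, your model would inherit too small a contribution from degradation. Under either mechanism, the increase in H-2Kb belongs to the response you are measuring.

Take U and T near the two-hour peak. Establish specificity through unchanged totals in treated parental cells, unchanged abundance and presentation of untagged antigen, and steady H-2Db. Then enter 100 × (1 − U/T) in the model, and list r as a separate observation.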